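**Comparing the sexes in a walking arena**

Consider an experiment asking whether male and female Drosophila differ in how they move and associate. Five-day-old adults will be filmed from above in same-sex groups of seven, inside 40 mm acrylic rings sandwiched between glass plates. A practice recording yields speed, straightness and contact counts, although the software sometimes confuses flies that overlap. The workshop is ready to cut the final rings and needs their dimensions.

A ceiling high enough to permit walking can still change how flies walk, and it does not change both sexes equally. At 2 mm rather than 3 mm, paths become less straight and flies have fewer interaction partners. Expect the locomotor shift to be nearly half as large again in females, probably owing to their size. Identical arenas therefore do not guarantee a fair comparison.

Cut the rings to give 3 mm of internal height. A compromise of 2.5 mm is untested, and identity swaps can be handled in the analysis. Keep one sex, genotype and treatment per ring, average each metric over its flies, and count each video once. Correct a few videos manually to confirm that these averages barely move.

Hold fly number constant and use even visible light. Report edge and centre separately, dividing them where the occupancy peak beside the wall ends, since pooled values can conceal central effects.

The evidence covers only two heights in one strain. To check whether 3 mm still confines your stock, pilot both sexes in a taller ring too.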